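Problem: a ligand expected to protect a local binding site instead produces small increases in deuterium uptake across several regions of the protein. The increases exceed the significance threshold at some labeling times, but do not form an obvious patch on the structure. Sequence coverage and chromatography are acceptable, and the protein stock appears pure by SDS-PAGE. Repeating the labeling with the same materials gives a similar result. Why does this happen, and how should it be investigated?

The likeliest cause is a mismatch introduced with the ligand stock. A rise of just 0.1 pH unit speeds exchange by about 25%, and unmatched DMSO or D2O content also causes scattered differences. Repeating with the same materials reproduces the error.

Measure the pH of both complete labeling mixtures, match solvent and D2O fraction, and rerun in randomized order with an unstructured reporter peptide. If the reporter shifts, the conditions still differ, so also check quench pH, which affects back exchange.

If only the protein shifts, suspect destabilization by excess ligand or an impurity. Try a fresh lot and a concentration series, checking thermal stability and aggregation. Failing that, dialyse out any leftover purification additive, such as imidazole, and repeat both states, since even equal carryover might affect only one.

Missing protection also warrants confirming binding independently and aiming for over 90% occupancy after dilution. Accept allosteric loosening only if the increases survive these controls and saturate with binding.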